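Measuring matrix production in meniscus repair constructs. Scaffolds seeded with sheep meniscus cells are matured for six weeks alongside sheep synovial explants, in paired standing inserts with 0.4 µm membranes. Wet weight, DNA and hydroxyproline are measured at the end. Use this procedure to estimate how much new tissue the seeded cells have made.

Bulk assays count everything present. Within roughly three weeks, fibroblasts may colonize a neighboring insert and raise all three readings. Support for this is limited, and other labs' experience varies, so use these unvalidated checks to see whether it applies to synovium.

1. Take synovium from rams and meniscus cells from ewes. Both make collagen I, so you need a genetic difference to distinguish them.
2. Include cell-free scaffolds and empty inserts beside synovium. Any cells there reveal migration, but their absence does not clear seeded constructs.
3. Survey the plastic and constructs weekly. Fix spare wells at weeks two and three, since scaffolds obscure the view.
4. Image constructs in place at harvest, before handling disturbs them. Stain nuclei on well floors and both membrane surfaces to locate stray cells.
5. Above all, test each construct, outer layer included, by Y-chromosome PCR. Synovium and unexposed constructs confirm that the assay discriminates.
6. State how many wells were positive out of the total, and present results with and without them, because their matrix cannot be credited solely to seeded cells.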